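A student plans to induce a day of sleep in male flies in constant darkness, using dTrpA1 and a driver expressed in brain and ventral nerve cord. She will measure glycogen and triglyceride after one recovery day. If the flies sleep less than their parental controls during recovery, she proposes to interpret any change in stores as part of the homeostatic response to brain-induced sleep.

Question 1. Why would reduced recovery sleep be insufficient support?

Answer. It may require cells other than those that suffice to induce sleep. For at least one driver in such males, repressing cord expression with tsh-Gal80 eliminates the drop while marked induction remains. Parental controls miss this because they activate neither set of cells.

Question 2. What should she add?

Answer. She should run the same activation with tsh-Gal80 in parallel, with its own parental controls, and check suppression using a GFP reporter. After a day each at 22°C, 29°C and 22°C, she should compare baseline-corrected sleep between genotypes for activation and recovery separately. She should assay stores in both, because the sleep result does not predict the metabolic one.

Question 3. Suppose induction is comparable, but only flies without Gal80 show the drop. What follows?

Answer. The drop needs Gal80-sensitive cells, probably cord neurons, although peripheral sensory neurons are possible. She should remove the homeostasis claim and use the Gal80 flies to ask whether induced sleep is accompanied by altered stores.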